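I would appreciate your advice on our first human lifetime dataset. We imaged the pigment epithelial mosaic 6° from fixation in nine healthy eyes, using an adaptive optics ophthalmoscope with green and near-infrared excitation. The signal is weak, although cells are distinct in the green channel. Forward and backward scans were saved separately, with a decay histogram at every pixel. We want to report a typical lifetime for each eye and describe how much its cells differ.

The standard route is to fit a moving pixel kernel and average the results within cells, but averaging preserves any bias in those sparse fits. Combining a cell's photons before fitting usually produces longer mean lifetimes, conceivably because the faint end of the decay is better represented.

Start by drawing masks on the green image, smoothing only the copy used for segmentation. Register the infrared channel and reuse the masks. Drop partial cells and one-pixel edges, then sum the remaining histograms cell by cell. Fit two exponentials by maximum likelihood wherever you have 300 photons or more, and average τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂) for each eye.

Next, run kernel fits on those same files and report the difference. Results from other groups are mixed, and the offset may shift with signal level and estimator, so repeat the comparison with Bayesian fitting.

Describe cellular variation with phasors, since the spread in individual fit components will still be largely noise. For each summed decay h(t), calculate g = Σh(t)cos(ωt)/N and s = Σh(t)sin(ωt)/N, where N is its photon total and ω is 2π times your repetition rate. Verify that the two scan directions agree.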